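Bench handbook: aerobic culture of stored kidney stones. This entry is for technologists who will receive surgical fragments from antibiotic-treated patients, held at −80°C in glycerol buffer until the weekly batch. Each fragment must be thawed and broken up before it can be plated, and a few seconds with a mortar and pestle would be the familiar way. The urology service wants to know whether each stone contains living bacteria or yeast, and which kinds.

1. Put the fragment in a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline, and bead beat once for 15 seconds at the confirmed instrument setting. Grinding for that long misses roughly one in four stones that beating shows to be positive.

2. Process a buffer-only blank alongside to reveal contamination. Trace any growth in it first.

3. Ice for 10 minutes and pulse spin to settle the grit. One suitable plating scheme is 10 µL of supernatant each on 5% blood agar and MacConkey agar, incubated for 48–72 hours at 37°C in 5% carbon dioxide.

4. Identify even scanty growth, because each colony represents 100 colony-forming units per mL.

Are the missed stones simply those with too few organisms to reach the plate reliably? Our best guess is that some are. Heavily colonized stones get missed as well, however, so a low count cannot be the whole answer.

Beat every stone in the batch, and do not sign out a negative on brief grinding alone.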